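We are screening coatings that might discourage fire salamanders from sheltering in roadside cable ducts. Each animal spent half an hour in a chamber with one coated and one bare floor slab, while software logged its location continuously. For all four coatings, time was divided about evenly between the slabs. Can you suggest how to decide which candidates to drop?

The usual rule is to drop any coating whose confidence interval excludes useful repellency, but your intervals cover only half an hour. A coating that looks neutral then may be strongly avoided when salamanders eventually rest.

Keep all four and record for 24 hours, with infrared at night. Save effort by scoring quarter-hourly, since length counts for much more than frequency. Test the animals' percentages of time on the coating against 50% with Wilcoxon signed-rank tests, controlling the false discovery rate. The duration salamanders need is uncertain, so continue if cumulative occupancy keeps shifting.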